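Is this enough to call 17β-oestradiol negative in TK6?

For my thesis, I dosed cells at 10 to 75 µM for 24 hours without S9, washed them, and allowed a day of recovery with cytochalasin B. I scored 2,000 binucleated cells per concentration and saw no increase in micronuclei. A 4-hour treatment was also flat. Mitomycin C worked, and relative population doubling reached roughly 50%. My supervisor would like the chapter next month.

Not yet. You need an arm in which oestradiol stays on the cells for 48 hours, followed by about 23 hours in cytochalasin B.

One day of oestradiol can leave micronuclei at background when two days would raise them. Reaching your toxicity target offers no protection, because arrested cells also lower the doubling figure. The likely reason, though unconfirmed, is that slowed cells need longer to enter mitosis with the hormone present. Your recovery day cannot supply that, and mitomycin C shows only that the assay detects mitomycin C.

Here is how I would repeat it.

1. Set up cultures at 100,000 cells/mL and dose the next day.
2. Run three arms together, with controls for every harvest. Wash at 4 hours and harvest at 27, wash at 23 and harvest at 46, and wash at 48 and harvest at 71.
3. Add cytochalasin B (4.5 µg/mL) only after the wash. Watch the last arm's controls, diluting before they reach one million cells/mL and noting the factor.
4. In duplicate flasks without cytochalasin B, calculate dilution-corrected doublings as log2(final/initial count). Express treated doublings as a percentage of control doublings, and aim for about 50% at each arm's highest dose.
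5. Start both longer arms with tight spacing up to roughly 75 µM. Oestradiol's second day adds little toxicity.
6. Test for a significant, dose-related increase outside historical control limits at acceptable toxicity, ideally over three independent experiments. One positive arm is sufficient if you report its duration. A negative without S9 needs three valid negative arms.
7. Back up any negative with p21 or cell cycle measurements at washout. Pronounced arrest makes the schedule suspect, but is not itself evidence of genotoxicity.

Your chapter should acknowledge that this timing comes from a single group's work, exceeds the usual 1.5–2 cycles, and may not be optimal. Your own arms will test it directly.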